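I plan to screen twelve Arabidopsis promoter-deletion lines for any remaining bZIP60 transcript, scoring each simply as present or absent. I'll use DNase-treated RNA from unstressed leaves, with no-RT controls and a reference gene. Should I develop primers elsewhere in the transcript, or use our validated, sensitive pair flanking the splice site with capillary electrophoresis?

The flanking pair copies a tightly folded sequence, and reactions on awkward substrates can generate extra species that pass for originals. Indeed, unspliced bZIP60 gives a small spliced-size PCR peak, probably because of its double hairpin. Anyone claiming low-level splicing must subtract the corresponding signal from genomic DNA.

That could change your answer only if it made an empty sample look positive. But the extra peak comes from bZIP60 template, so with clean no-RT controls it still means that transcript was there. New primers would gain you nothing. Use the validated pair without subtraction, score either peak as transcript present, and score neither as undetected, provided that the reference gene amplifies.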